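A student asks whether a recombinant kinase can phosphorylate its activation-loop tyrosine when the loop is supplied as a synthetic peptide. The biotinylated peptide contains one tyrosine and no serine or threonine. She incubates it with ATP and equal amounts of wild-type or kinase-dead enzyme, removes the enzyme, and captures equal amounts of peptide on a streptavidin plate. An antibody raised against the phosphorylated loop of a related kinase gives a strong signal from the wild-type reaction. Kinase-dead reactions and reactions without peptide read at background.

She can assign the phosphorylation to the loop tyrosine. Such an assignment becomes unsafe when the material being probed has several phosphorylatable tyrosines, as an intact kinase often does. Inactivating the enzyme then removes phosphate from all of them, concealing which one the antibody binds, and a tyrosine-to-phenylalanine control is needed. This peptide offers only one candidate, and the wells without peptide exclude signal from leftover enzyme. She should subtract background, compare the two reactions as usual, and report that the kinase phosphorylates that tyrosine in the peptide.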